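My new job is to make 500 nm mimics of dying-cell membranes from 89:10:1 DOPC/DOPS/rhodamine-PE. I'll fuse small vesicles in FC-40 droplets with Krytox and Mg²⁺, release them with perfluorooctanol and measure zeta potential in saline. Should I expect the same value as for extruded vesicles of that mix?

I'll only measure what comes back from the emulsion, and a recovery step with preferences delivers a skewed sample. Antibody-purified HIV envelope protein can look more fully sugar-coated than the secreted population, possibly because poorly coated molecules misfold and escape capture.

In DOPG mixtures, this droplet route retains DOPC and dye about a third as well as DOPG, which can more than double its share. So I suspect my vesicles will be more negative than a true 10% DOPS membrane. I can't be sure, since the poorly retained dye is anionic too.

To settle it, I'll run LC-MS with internal standards on a pilot and its starting mix. I'll divide each target fraction by its measured relative retention, rescale to 100%, and bracket that recipe. Then I'll remeasure the finished composition before calling anything 10% DOPS.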